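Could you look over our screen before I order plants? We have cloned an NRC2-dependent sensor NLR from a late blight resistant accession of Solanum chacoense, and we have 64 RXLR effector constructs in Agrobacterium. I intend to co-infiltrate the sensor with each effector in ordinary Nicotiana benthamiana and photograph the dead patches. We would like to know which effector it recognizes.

Your sensor could activate N. benthamiana's own NRC helpers without any effector, making every patch look positive, even under a weaker promoter. First express it alone in wild-type and nrc2/3/4 knockout plants. If only wild type dies, replace the helpers. In the knockout, test S. chacoense NRCs, starting with NRC2, with and without your sensor. Keep one that stays quiet in both tests yet supports a known compatible sensor and effector. Then screen in knockout leaves, delivering sensor, that helper and one effector together, beside a control lacking the effector.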